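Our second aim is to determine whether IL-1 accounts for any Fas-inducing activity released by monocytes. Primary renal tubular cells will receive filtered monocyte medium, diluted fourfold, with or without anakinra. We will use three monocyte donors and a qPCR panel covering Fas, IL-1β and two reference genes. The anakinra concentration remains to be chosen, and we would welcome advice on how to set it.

This aim infers a signal's importance from how far an output falls when the signal is reduced. That inference fails when a small remainder can sustain the whole output. Mouse geneticists face something similar: behaviour can be normal after many neurons in the relevant region have lost a receptor, possibly because the others suffice.

In your cells, Fas is nearly maximal at about 40 pg/ml IL-1β, while IL-1β mRNA keeps climbing with dose. Against a few nanograms per millilitre, anakinra can lower IL-1β mRNA tenfold and leave Fas intact, probably because over 98% of the ligand activity must go before Fas moves. A dose chosen on the more obliging transcript could lead you to credit IL-1's work to another monocyte product.

Please set the concentration using Fas itself. First dilute recombinant IL-1β until Fas is at baseline at your harvest time, going below 1 pg/ml if necessary. Next take a dose that fully induces Fas and covers the plausible IL-1 activity of your diluted medium, and titrate anakinra against it. Look for a nontoxic concentration that returns Fas nearly to baseline. Include this challenge, with and without drug, beside the vehicle and monocyte medium wells in every run. If no concentration passes, state that sufficient blockade was not demonstrated and that an IL-1 contribution cannot be excluded.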